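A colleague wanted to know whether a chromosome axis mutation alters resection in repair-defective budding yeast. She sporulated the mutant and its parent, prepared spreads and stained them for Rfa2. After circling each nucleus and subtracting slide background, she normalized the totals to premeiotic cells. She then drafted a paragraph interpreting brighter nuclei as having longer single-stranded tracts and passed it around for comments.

An Rfa2 image arises from antibody binding to the protein wherever it lies. In meiotic spreads, that includes foci and tracks on resected chromosomes, but it can also include large clumps in DAPI-poor spaces. These appear even when resection is blocked and are more prevalent when the axis protein Red1 is scarce. Her circles would capture both, and premeiotic cells may never show the clumps.

She should repeat the staining with rad50S counterparts of both genotypes, which break their DNA without resecting it. Those slides supply area and DAPI cutoffs for blind clump scoring in at least 100 Zip1-positive prophase nuclei per strain. Clump frequency then becomes its own result. From the same nuclei, she should total only chromatin signal outside clumps and deduct background for the area kept.

Because this adjustment is reasoned but unvalidated, it must bring rad50S near baseline and give a stable comparison across sensible cutoffs. The paragraph on tract length should wait for a hotspot Southern blot and a separate estimate of break formation.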